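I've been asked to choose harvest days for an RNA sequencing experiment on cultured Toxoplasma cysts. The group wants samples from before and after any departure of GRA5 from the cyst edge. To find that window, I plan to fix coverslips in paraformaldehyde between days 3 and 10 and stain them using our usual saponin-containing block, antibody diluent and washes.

I could end up sequencing around an artifact. Constant saponin increasingly erases edge GRA5 as cysts mature, mimicking departure. I'll permeabilize once, with 0.01% saponin for 10 minutes, and keep later buffers detergent-free to preserve that signal.

I also need sister coverslips kept in saponin, since brief treatment leaves day 3 walls unstained by Dolichos lectin. If the matrix holds GRA5 that brief treatment can't reach, those are my chance to see it.

I'll pick no harvest days around a departure unless it appears after brief treatment and a fluorescent tag confirms it without detergent.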